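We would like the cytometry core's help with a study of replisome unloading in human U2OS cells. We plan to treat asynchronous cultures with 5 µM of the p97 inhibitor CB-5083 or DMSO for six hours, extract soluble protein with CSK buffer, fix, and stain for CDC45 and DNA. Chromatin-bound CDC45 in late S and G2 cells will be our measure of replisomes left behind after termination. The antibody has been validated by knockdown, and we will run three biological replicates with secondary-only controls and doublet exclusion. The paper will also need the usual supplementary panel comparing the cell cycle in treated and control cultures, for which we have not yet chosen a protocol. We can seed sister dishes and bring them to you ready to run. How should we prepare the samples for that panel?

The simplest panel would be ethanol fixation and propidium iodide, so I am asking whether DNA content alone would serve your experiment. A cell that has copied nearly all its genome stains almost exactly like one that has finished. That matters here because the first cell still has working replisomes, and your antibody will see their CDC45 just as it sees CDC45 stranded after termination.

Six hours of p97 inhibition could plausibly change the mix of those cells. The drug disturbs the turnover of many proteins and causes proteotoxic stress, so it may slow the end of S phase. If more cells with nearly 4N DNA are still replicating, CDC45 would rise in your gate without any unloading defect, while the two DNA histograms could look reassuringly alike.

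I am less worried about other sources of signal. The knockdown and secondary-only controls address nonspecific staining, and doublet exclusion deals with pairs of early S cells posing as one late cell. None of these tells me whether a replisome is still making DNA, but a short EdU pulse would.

When should that pulse be given? At the end, it would report synthesis at that moment, but not how far cells had travelled in six hours. Because p97 acts throughout the cycle, the drug might slow every phase together, leaving the phase fractions normal in a culture that has barely moved. To detect that, I need to mark cells before treatment and follow them.

So please pulse the sister dishes with 10 µM EdU for 30 minutes and harvest one as time zero. Wash the rest, add CB-5083 or DMSO, and harvest at three and six hours. Fix the cells whole, permeabilise them, perform the click reaction and stain for DNA.

We will compare how far the labelled cells move toward 4N and how many divide and return to G1. The DMSO cohort should advance clearly. If the treated cohort keeps pace, failed unloading becomes a much safer reading of excess CDC45. If it lags, some of that signal may belong to forks that never terminated, however normal the overall histogram looks.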